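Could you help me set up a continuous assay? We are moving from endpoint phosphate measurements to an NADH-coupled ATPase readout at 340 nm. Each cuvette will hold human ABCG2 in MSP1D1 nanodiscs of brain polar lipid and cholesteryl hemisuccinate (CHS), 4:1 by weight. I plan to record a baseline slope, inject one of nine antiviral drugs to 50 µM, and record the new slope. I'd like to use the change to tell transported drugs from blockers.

Your cuvettes will report the same hydrolysis as the phosphate assay, with the same ambiguity. At 50 µM, topotecan slows ABCG2 in those discs and accelerates it in liposomes, and it is a transported drug. A shallower slope is therefore insufficient to call an antiviral a blocker.

Why topotecan does this is still open. It is bulkier than estrone-3-sulfate (E1S), which stimulates in both systems, and may delay closure enough to lag behind the discs' rapid drug-free cycle. Alternatively, CHS may already be stimulating the protein, with topotecan taking its place as a weaker stimulator. You would follow the same plan in both cases.

1. Confirm that the drugs don't disturb the optical signal or coupling enzymes. Then inject vehicle, Ko143, 50 µM E1S and several topotecan doses, including 50 µM, into separate cuvettes, using two independently assembled disc batches. This reveals the direction of the response without revealing its mechanism.

2. Troubleshoot if Ko143 does nothing. If it inhibits and both substrates steepen the slope, use the cuvettes for preliminary screening and confirm by transport. If topotecan reduces the slope or leaves it alone, classify in liposomes.

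3. For that, and for any antiviral that slows the discs, prepare 4:1 brain polar lipid to cholesterol liposomes at 100:1 lipid to protein, both by weight.

4. Measure their hydrolysis with and without 50 µM drug at 37 °C, with 2 mM ATP and 10 mM MgCl₂. These are practical settings, not proven optima. Use the liposomes' own baseline, since stimulated liposomes may still trail slowed discs.

5. Measure each antiviral's entry into liposomes with and without ATP, because competition cannot establish transport. Run 50 µM E1S with tritiated tracer, 2 mM ATP and 5 mM MgCl₂ at 30 °C as the positive control.

Validate uptake detection for each drug, and never exclude transport on a negative alone. Report those that accumulate ATP-dependently as substrates, whichever way their slopes moved.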